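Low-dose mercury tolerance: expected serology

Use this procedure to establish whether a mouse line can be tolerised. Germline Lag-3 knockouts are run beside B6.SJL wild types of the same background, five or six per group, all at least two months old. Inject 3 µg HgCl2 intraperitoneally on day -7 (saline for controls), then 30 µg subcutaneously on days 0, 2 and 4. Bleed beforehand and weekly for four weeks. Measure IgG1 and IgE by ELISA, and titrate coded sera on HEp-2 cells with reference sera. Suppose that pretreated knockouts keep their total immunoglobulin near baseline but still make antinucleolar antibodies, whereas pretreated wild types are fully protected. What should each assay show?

Let's follow the antibody from the B cell to the readout. Mercury drives two outputs: broad, IL-4-dependent production of IgG1 and IgE, and a narrow response against nucleolar fibrillarin. Both reach the serum. IgE clears quickly and some sticks to mast cells, so we could miss a spike, but the induced response lasts long enough for weekly bleeds to catch it.

Next we split the serum. The ELISA counts each isotype regardless of specificity. Could the autoantibody lift total IgG1 by itself? It would have to rival the existing pool, whereas one specificity is normally a small fraction. On HEp-2 cells, we wash away unrelated antibody and keep what binds. Fibrillarin is well conserved, so mouse antibodies recognise the human protein, and even that small fraction can give a strong titre.

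We might also wonder whether lifelong LAG-3 loss has altered immune development. That could affect why tolerance is incomplete, and acute blockade would help separate the explanations. It doesn't change what these sera contain or whether this line can be tolerised, and the prebleeds will reveal any existing autoantibodies.

So we expect pretreated knockouts to show IgG1 and IgE near their own baselines, alongside clumpy nucleolar staining that appears at roughly two to three weeks and persists through week four. Pretreated wild types should stay near baseline by ELISA and negative on HEp-2. Saline-pretreated mice of both genotypes should show raised IgG1 and IgE, peaking at roughly two weeks, plus antinucleolar antibodies. We would read this as partial tolerance in the knockouts.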